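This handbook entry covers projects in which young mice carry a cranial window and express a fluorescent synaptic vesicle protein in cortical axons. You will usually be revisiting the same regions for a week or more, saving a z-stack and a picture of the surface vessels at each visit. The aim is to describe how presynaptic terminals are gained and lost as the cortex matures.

A quick tally of puncta that appeared or vanished overnight will overstate turnover, probably most in your youngest animals. Developing puncta travel, split and merge in minutes, so one surviving bouton can be entered as both lost and new.

1. **Do not assign identities across days, even to large puncta.** They move too, and loosening the match invites confusion with neighbors.
2. **Find the same volume by its vessel shadows and count with unchanged 3D settings.** Movement inside that volume does not alter the total.
3. **Reject visits with encroaching bone or altered mean punctum intensity.** Changes in visibility imitate changes in number.
4. **Plot 100 × (D₂ − D₁)/D₁ for each field, where D is count/volume.** Label it net change, since equal gains and losses cancel.
5. **At every age, record a stack every 30 seconds for up to 30 minutes.** This spacing lets you follow individuals and score movement, splitting and merging.
6. **Consult those movies before making any exception to step 1.** The daily overcount is unmeasured, so you must show that travel beyond your matching radius is negligible.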